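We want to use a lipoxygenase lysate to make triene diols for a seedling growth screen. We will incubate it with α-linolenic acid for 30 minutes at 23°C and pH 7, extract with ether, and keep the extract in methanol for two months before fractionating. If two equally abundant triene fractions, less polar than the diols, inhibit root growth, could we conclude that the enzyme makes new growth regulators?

You would be inferring what was made on one day from what is present two months later. Unless a preparation has been stabilised, its short-lived members dwindle over such a gap and their successors accumulate. People who study cattle blood meet this when they refrigerate it all day: many of the dying neutrophils they find that evening were healthy in the cow.

If your diols arise from an epoxide, that would be the short-lived member in your vial, and its successors would be adducts with methanol. They retain the triene absorption, so they look like respectable enzyme products. The effect on roots could be real while your account of its origin was wrong.

Don't assume that the epoxide disappears in seconds, as leukotriene A4 does. Some 15,16-epoxytriene apparently comes through exactly this incubation and extraction, and mere storage in methanol slowly yields two 9-methoxy-16-hydroxy diastereomers, 1:1.

Profile a portion fresh, then store the bulk in dry acetonitrile at −80°C under argon, with a comparison aliquot in methanol. Recheck both, since aprotic storage is reasoned rather than proven. By GC/MS, the silylated methyl esters have calculated masses of 410 for the adducts and 468 for the diols. If your pair matches 410 and builds up only in methanol, report it as a pair of solvent artifacts.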